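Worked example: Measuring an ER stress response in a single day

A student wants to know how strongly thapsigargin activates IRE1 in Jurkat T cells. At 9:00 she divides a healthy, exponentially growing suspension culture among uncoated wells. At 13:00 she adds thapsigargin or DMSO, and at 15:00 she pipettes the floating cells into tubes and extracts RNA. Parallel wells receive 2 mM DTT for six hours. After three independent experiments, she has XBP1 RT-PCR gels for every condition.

The bands on such gels arise because active IRE1 cuts a 26-nucleotide intron out of XBP1 messenger RNA. Primers on either side of the intron yield a longer product from unspliced transcripts and a shorter one from spliced transcripts. Their proportions reflect recent IRE1 activity, whatever provoked it.

In some adherent cells, passaging is enough to provoke it. MC3T3-E1 cells show substantial splicing as they attach and flatten, with a peak about six hours after plating, even when they were lifted without trypsin. They need a day of recovery before treatment or baseline sampling. The student's harvest also comes at six hours, but her cells grow in suspension and are still floating when collected. They have not been detached and have not spread on a surface. The reason for the day's wait is therefore absent, and she can analyze the experiment in the ordinary way.

1. Confirm that the DTT lanes show a clear shift toward the shorter product, which establishes that the cells respond and the assay detects it.
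2. Measure the spliced intensity, S, and the unspliced intensity, U, in each lane, using an unsaturated image and subtracting the local gel background.
3. Calculate the spliced fraction, S/(S + U), for every sample.
4. Within each experiment, subtract the DMSO fraction from the thapsigargin fraction. Calculate their ratio as well if the spliced band in the DMSO lane is strong enough to measure reliably.
5. Summarize the three differences with their mean and confidence interval, and show the individual treated and control fractions beside them.

The DMSO wells, handled and harvested alongside the treated wells, are the appropriate baseline. A consistent rise above them can be attributed to thapsigargin, and its size describes the response at that dose after two hours. The student can keep her one-day schedule for further experiments with these cells.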